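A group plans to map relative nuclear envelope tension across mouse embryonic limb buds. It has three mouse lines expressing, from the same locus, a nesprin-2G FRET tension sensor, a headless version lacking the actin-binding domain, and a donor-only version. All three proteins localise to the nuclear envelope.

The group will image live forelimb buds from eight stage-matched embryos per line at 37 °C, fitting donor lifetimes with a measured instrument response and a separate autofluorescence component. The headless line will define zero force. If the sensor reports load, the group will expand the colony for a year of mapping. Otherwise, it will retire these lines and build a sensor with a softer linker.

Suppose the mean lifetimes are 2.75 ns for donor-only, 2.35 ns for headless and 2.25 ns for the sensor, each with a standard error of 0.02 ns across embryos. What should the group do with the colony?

Tension separates the fluorophores in this kind of sensor, reducing energy transfer and lengthening the donor lifetime. A loaded sensor should therefore lie between the headless value of 2.35 ns and the donor-only value of 2.75 ns. At 2.25 ns, it lies outside that interval. Its transfer efficiency is about 18%, against 15% for the construct meant to define zero force, so the calibration would assign it negative tension.

Sampling noise is an unlikely explanation, because the 0.10 ns difference has a standard error of about 0.03 ns. The fits account for instrument response and autofluorescence, stage and temperature are matched, and all three proteins reach the envelope. Nor does an overly stiff linker explain the result. A linker that never stretched would make the sensor equal to the headless control, without giving it extra transfer.

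What remains is that the two constructs probably differ in something besides tension. A shared locus does not guarantee equal protein abundance or packing. Actin binding could cluster the sensor, allowing donors to transfer energy to acceptors on neighbouring molecules, which the donor-only line cannot reveal. Removing the domain could also alter fluorophore orientation. Compression is conceivable, but these means cannot distinguish it from such offsets.

An unknown offset undermines both proposed decisions. If packing shortened the lifetime by 0.20 ns while load lengthened it by 0.10 ns, a working sensor would give exactly these numbers. So would an unresponsive sensor with a 0.10 ns offset. Expansion risks a year spent mapping packing, while retirement risks discarding useful mice and rebuilding the same fault around a softer linker.

The group should keep all three lines at maintenance size and image the same buds before and after acutely disrupting actomyosin tension, treating headless buds identically. A lifetime drop confined to the sensor would support load reporting and supply a better baseline. The present zero is very probably unsuitable, but whether the sensor works remains open until that test is done.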